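Immunologists shorten antigenic peptides to find a compact version that still stimulates T cells. Cutting to within two residues of the core held by the presenting MHC molecule can reduce potency, although the core is untouched. The more distant residues possibly steady the peptide's binding.

Mass spectrometrists trim sugar chains to simplify spectra. In one antitrypsin variant, a fucose sugar favours binding to elastase, but that advantage vanishes when the chain's terminal sialic acids are removed. The fucose remains, and probably works by positioning the tips. In both cases, keeping the recognised feature fails to preserve its effect once its surroundings change.

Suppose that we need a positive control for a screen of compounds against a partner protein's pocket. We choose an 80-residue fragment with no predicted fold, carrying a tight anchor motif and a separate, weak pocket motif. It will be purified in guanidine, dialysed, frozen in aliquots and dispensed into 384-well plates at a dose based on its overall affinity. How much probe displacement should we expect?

The pocket motif corresponds to the core or the fucose, and its surroundings are the chain connecting it to the anchor. Guanidine removes no residues, but may destroy local structure that lets both motifs bind together. Expect possibly much less displacement than the affinity suggests, making a sound screen look insensitive. In the one pair for which this is known, pocket competition suffers roughly ten times more than overall binding.

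A fragment without a domain can still need its native conformation, and dialysis may not return it.

1. Purify natively, with cold lysozyme lysis and no denaturant or heat.
2. Measure overall affinity without wash steps.
3. Titrate against the pocket probe. For a probe Kd near 10 µM, use 1 µM probe and 4 µM partner.
4. Set the control dose from that competition curve.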